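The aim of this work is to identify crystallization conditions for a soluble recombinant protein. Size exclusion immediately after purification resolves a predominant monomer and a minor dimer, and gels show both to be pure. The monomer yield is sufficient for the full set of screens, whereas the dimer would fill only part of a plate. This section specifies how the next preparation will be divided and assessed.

Because initial abundance may understate obtainable dimer, one third will be aged at 4 °C and several mg/mL while the remainder is fractionated and screened. Dimer area over combined peak area will be measured daily for at least three days. At the plateau, or upon deterioration, the reserve will be fractionated and both species screened immediately under matched conditions. Interconverting pools will remain separate and be used fresh or promptly frozen, since crystallization may require one newly isolated species. Precedent is sparse, so outcomes will be recorded by species and time since elution.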